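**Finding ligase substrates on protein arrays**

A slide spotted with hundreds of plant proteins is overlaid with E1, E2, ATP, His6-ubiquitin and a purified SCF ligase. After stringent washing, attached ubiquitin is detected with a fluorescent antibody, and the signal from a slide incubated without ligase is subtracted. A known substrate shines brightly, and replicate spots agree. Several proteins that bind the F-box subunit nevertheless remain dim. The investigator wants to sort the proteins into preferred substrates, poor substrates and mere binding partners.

Dim spots cannot be classified until those proteins have been assayed with untagged ubiquitin. Although one solution covers the slide, its His6-ubiquitin may be transferred poorly to one genuine substrate and readily to another. The bright control shows only that the reagents work on that control, and replicate spots reproduce any bias faithfully.

First, move the proteins to be compared into solution assays, including a bright one. Combine 0.2 µM substrate with 75 µM ubiquitin, 170 nM E1, 0.25 µM E2, 50 nM neddylated ligase and 5 mM Mg-ATP. Prepare matched untagged and His6-ubiquitin reactions, each with a control lacking ligase. Adding a Flag-ubiquitin reaction helps reveal whether any inhibition is peculiar to His6.

Second, incubate at 30°C and withdraw samples into SDS buffer at about 0, 2, 5, 15, 45 and 90 minutes. Examine Cdc34 and UbcH5b in separate series. Sluggish UbcH5b reactions may require 1 µM E2 with 150 nM ligase.

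Third, probe with substrate antibodies and express conversion as 1 − U(t)/U(0), where U is the unmodified band measured below saturation. Order the proteins by initial ligase-dependent rate with untagged ubiquitin. Ladder brightness varies with the antibody and cannot supply this order.

Fourth, compare the ubiquitin forms. When removing the tag helps only a dim protein, the array ranking was distorted. When it helps dim and bright proteins alike, the tag or preparation is probably generally defective. When it helps neither, consider the E2, misfolding, weak binding or a missing priming modification.

Support for selective interference is qualitative and limited to one ligase, and its frequency is unknown. Charge repulsion is an untested explanation, so surface charge excuses no protein from the paired test. Bright, ligase-dependent spots still count as positives, though they do not demonstrate regulation in the plant.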